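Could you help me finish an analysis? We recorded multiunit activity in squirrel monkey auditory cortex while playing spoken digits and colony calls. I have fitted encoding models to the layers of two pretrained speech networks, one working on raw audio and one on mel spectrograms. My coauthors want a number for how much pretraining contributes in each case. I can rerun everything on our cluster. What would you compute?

Scores like yours arise partly because neurons follow the sound's spectrum over time, and even random layers can relay that information. A fair control has to retain this ability. Permuted pretrained weights may lose it, possibly through saturation, which makes pretraining look too good.

So construct each architecture from scratch with its default initializer, under several seeds. Keep the fixed audio processing, but import neither learned weights nor normalization statistics. Your number is the pretrained score minus the average from those copies.

Next, run your regression on each network's input, keeping the lags. Shallow untrained layers should land near that result. If they are far lower, inspect them for saturated or inactive units.

Give your coauthors a spectrogram benchmark too, selected on validation data with cochleagram and log-mel among the choices. The untrained raw-audio model can reasonably miss that benchmark. Expect it to gain much more from pretraining, probably because it must learn its own frequency analysis.

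Permutation has had little direct comparison with fresh initialization. To see whether it matters for you, score both on digits and calls separately.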